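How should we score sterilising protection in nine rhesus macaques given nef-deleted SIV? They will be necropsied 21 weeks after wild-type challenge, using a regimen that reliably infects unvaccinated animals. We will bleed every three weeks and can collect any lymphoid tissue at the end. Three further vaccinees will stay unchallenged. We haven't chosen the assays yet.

People will ask whether the challenge is adequate, but its reliability in unvaccinated animals answers that.

Look instead at the gap between exposure and tissue sampling. Bodies clear things, so evidence of a real event can be gone when you arrive. In mice dosed with a heart-damaging agent, injury markers can be normal again before illness shows, probably because leakage has eased. Your equivalent is challenge virus that infects tissue and is then suppressed, which PCR alone could miscount as sterilising protection.

Add assays for Nef, since your vaccine lacks it. Keep mesenteric node cells alive and stimulate them for about 14 hours with 15-mers overlapping by 11, at 5 µg/ml, omitting anything the vaccine encodes. Include costimulation and a secretion inhibitor, then measure intracellular cytokines against medium-only wells and your unchallenged animals. Also stain spleen for wild-type Nef, but test T cells regardless, because memory can outlast antigen.

The evidence for these markers is thin, so label trace-only animals "probable controlled or cleared infection", and tabulate them separately from "overt superinfection" and "no evidence of infection".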